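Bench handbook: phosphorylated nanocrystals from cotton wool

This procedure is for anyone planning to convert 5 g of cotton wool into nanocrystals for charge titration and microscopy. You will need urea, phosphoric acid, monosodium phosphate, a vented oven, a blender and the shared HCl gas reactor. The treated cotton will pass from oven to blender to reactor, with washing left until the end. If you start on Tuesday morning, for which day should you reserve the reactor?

Because washing comes last, everything the oven leaves in the cotton will meet the acid. After a shortened cure, this material goes black almost immediately in room-temperature HCl gas and cannot be recovered.

1. Mix the cotton, phosphoric acid, monosodium phosphate and urea in water at 1:0.5:0.5:4.7 by moles. Count the cotton as anhydroglucose units, since the ratio is based on them.
2. Cure at 105 °C for 72 hours with the fumes vented. This is the step that prevents blackening.
3. Leave the dish in even when it looks dry. Urea is itself a white solid and breaks down slowly at this temperature, so your eyes cannot tell you it has gone.
4. Keep material with a lightly browned surface. This is normal over a colorless bulk, and HCl darkens it only slightly.
5. Blend it and let it stand in room air, because hydrolysis requires water. About 6.5 wt% of the whole mixture works.
6. Hydrolyze it unwashed in 1.1 bar HCl for four hours at room temperature.

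For a Tuesday morning start, empty the oven on Friday morning and reserve the reactor for after conditioning.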